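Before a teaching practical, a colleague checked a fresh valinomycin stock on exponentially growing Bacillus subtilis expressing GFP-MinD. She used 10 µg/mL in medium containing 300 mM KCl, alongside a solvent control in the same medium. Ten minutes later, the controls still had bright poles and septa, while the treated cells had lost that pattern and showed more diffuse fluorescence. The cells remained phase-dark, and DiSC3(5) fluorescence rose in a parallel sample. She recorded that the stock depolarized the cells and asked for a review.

Her conclusion is sound, and the stock can go into the practical.

Expecting a protein to disperse on depolarization goes wrong when it binds independently of the potential and follows fluid membrane domains. MurG appears to behave that way. Valinomycin clusters those domains, so MurG stays on the membrane in large foci beside surviving small ones. Because lipid II binders also give large foci, a MurG image has to be read from its remaining signal.

Her fusion, however, is to MinD, which needs the membrane potential for normal binding. Losing the polar and septal pattern is the expected response, and there is no need to classify foci by size.

Her controls cover the ordinary alternatives. The matched medium shows that salt and solvent did not displace the protein, and the retained phase density argues against lysis. MinD can respond to some drugs that do not depolarize, but the dye independently agrees. She should label the stock as working and give the class the same dose, potassium concentration and imaging time.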